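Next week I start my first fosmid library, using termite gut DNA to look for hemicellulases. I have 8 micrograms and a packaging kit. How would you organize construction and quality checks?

I'd use a copy-control vector such as pCC1FOS or pCC2FOS in EPI300 and allow about a week. Eight micrograms is enough, but size selection loses a lot, so keep about 2 in reserve. Check that your kit includes vector, end-repair enzymes, ligase and host, since some contain only packaging extract.

First, measure the DNA by fluorometry and run 100 ng beside a 40 kb control, ideally by pulsed field. If it is already around 40 kb, skip shearing. If it is mostly below 25 kb, re-extract or make a small-insert plasmid library. Brown DNA needs further cleanup because gut humics inhibit enzymes. Use wide-bore tips throughout.

End-repair, separate overnight on 1% low-melting agarose, and recover the 35 to 45 kb region with agarase. Stain only the marker lanes and keep your sample away from UV, which ruins cloning efficiency. Ligate about 250 ng of insert to 500 ng of vector in 10 microlitres. If recovery looks likely to be poor and the DNA is uniformly large, you can skip the gel, at the cost of more chimeras.

Package according to the kit, and infect cells grown with 10 mM magnesium sulfate and 0.2% maltose to an OD600 of 0.8 to 1.0. Titre a small portion on 12.5 micrograms per ml chloramphenicol before plating the rest. Run the kit's control insert and a cells-only plate, so you can distinguish poor DNA from poor reagents.

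Aim for 20,000 to 50,000 clones. Digest about 20 with NotI, looking for varied inserts of 30 to 40 kb, and end-sequence some to check for termite DNA. Freeze pools and arrayed clones in 20% glycerol at minus 80 °C before screening.

Screen with arabinose induction on 0.1% AZCL-xylan, allowing up to a week for blue halos. Xylan with Congo red is cheaper, but needs replica plates. Test the assay now with a known xylanase, and retransform every hit to confirm it. If a hit later assembles into two large contigs, check it with long reads before treating them as linked, since even a normal-sized fosmid can carry two unrelated inserts separated by vector copies.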